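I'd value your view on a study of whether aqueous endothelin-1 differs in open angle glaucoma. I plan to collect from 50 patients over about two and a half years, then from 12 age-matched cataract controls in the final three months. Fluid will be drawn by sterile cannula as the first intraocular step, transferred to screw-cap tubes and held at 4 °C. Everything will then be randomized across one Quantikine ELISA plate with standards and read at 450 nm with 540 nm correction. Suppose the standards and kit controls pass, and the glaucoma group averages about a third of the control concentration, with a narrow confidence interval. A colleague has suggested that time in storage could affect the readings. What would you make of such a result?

Consider what an endothelin-1 molecule experiences after leaving the eye. It is a 21-residue peptide, present at a few picograms per millilitre, in a fluid with little protein to protect it. Within minutes to hours, its hydrophobic tail encounters the tube wall, where some of it may stick. It then waits at 4 °C, still in liquid, alongside whatever peptidases came with it. Cold slows cleavage, oxidation and adsorption without stopping them, and a cleaved or adsorbed molecule may never be counted by a sandwich ELISA.

That wait differs sharply between groups. Glaucoma samples sit for roughly three to thirty-three months, averaging about a year and a half, while controls sit for about six weeks on average. A threefold difference requires a half-life of only roughly ten months, or a loss of about 7% a month. Unprotected peptides in refrigerated biological fluid can readily disappear that fast or faster. Evaporation would push the other way by concentrating older samples, but screw caps should limit it, and it cannot be relied upon to offset the loss.

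The standards and kit controls never experience this wait, so their passing validates only the assay. Plate randomization comes after the damage, and a narrow interval merely measures the biased difference precisely. Statistical adjustment would be unreliable because the groups barely overlap in storage time, although lower readings in older glaucoma samples would be a warning.

The colleague is right: the likeliest explanation is peptide loss during refrigeration, and the result would not show that glaucoma lowers endothelin-1. It could even conceal an increase. Samples should be chilled immediately, promptly aliquoted into low-binding tubes and frozen at −80 °C, with controls recruited alongside patients throughout. Pooled aliquots stored from the outset can help track stability. Any samples already refrigerated for months should be excluded from the main comparison.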